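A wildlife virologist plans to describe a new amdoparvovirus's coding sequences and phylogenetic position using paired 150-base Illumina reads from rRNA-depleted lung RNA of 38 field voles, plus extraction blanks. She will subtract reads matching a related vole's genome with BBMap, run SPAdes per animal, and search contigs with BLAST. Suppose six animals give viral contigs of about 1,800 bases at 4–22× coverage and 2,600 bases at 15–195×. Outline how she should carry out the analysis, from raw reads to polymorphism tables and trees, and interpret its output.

The two contigs total about 4.4 kb against a genome of roughly 4.8 kb, so they probably represent most of the nonstructural and capsid regions. Their unequal coverage is reasonable for differently abundant transcripts.

Could assembly invent a sequence? With raw errors of roughly 0.1–1%, consensus errors should be rare except where depth falls to one or two reads. Mosaics require co-infecting variants at comparable abundance, which would show as many mixed sites on remapping. Assembling each animal separately prevents mixing between hosts, and a few misphased bases would hardly move a virus separated from its relatives by hundreds of substitutions.

Depth matters more for polymorphisms. A 10% variant yields only about 0.4–2 reads at 4–22×, against about 20 at 195×. Fewer variants in the shorter contig therefore would not imply greater conservation.

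She should trim adapters and poor bases, subtract host reads, assemble each animal with SPAdes in RNA mode, and search with BLASTn and BLASTx, which will also identify leftover host contigs. She should then map all libraries and blanks to the viral contigs, mark duplicates, inspect read-pair support, and call each animal's consensus, masking positions below about 5×. Splice-aware mapping and comparison with known amdoparvoviruses will define the NS and VP reading frames, with incomplete ends labelled partial.

Her tables should give position, alleles, depth and amino-acid effect, separating consensus differences between animals from variants within them. For the latter, she should require about five supporting reads across both read orientations and state the local detection limit. Finally, she should align NS1 and VP2 proteins separately with their relatives and build bootstrapped maximum-likelihood trees, using nucleotides to compare the six voles.

I'd expect sound consensus coding sequences and a reliable placement, probably with all six clustering together. NS1 identity below about 85% to known members would support a new species. PCR across the gap would confirm linkage, while the terminal hairpins would need DNA sequencing.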